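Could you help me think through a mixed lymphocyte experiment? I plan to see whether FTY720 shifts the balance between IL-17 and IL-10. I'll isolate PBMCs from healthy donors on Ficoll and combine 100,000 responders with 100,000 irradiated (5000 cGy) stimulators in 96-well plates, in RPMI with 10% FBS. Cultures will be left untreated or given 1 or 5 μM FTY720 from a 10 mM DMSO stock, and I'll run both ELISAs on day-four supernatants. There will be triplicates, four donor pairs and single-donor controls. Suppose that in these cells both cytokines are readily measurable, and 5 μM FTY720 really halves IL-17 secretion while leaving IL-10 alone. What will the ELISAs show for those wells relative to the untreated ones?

Your treated wells differ from the untreated ones by both drug and solvent, so it is worth working out whether DMSO could add suppression of its own. Taking a 10 mM stock to 5 μM is a 2,000-fold dilution, which leaves 0.05% DMSO, and the 1 μM wells contain 0.01%. PBMC cultures generally tolerate 0.1% well, with appreciable effects on proliferation and cytokines usually appearing at roughly 0.5–1% or more. The solvent is too dilute here to distort a twofold change.

The day-four ELISAs measure cytokine accumulated in the medium, so with both readily measurable, concentrations should follow the secretion changes you describe. Absolute levels may differ severalfold between donor pairs, making the pattern clearest when each pair is expressed relative to its own untreated wells.

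The 5 μM wells should show about 50% of the untreated IL-17 and about 100% of the untreated IL-10, within ordinary replicate scatter, so the IL-17 to IL-10 ratio will be roughly halved.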